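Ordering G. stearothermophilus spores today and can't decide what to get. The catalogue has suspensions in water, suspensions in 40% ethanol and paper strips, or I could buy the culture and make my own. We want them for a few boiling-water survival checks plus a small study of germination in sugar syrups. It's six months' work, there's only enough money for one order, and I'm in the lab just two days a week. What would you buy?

I'd buy the suspension in water. It suits both experiments, with no ethanol to wash out or paper to extract, and making good spores on two days a week could swallow much of your six months.

1. Get one lot with a certified count and an expiry beyond your finish date. ATCC 7953 is the usual strain.
2. Choose around 10^8 spores per ml or higher for microscopy, checking whether the listed count is per ml or per 0.1 ml. Total your planned assays and add half again.
3. Ask how it was purified. Water-washed spores usually need activating for the syrups (100°C for 30 minutes, then ice). Ethanol cleanup already activates them, and heating afterwards can stop them germinating in sugars.
4. Split it into sterile aliquots, refrigerate at 2 to 8°C, and vortex well before sampling.
5. On arrival, check that the spores are phase bright and plate on tryptic soy agar at 55 to 60°C. Bag the plates against drying and time your lab days to read them at 24 to 48 hours.

Expect little killing from short boils. Counts may even rise through heat activation, so include an unheated control and exposures lasting hours. For the syrups, include dilutions and a rich broth control, since concentrated sugar can inhibit germination.

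If the water suspension expires too soon, take the ethanol one and wash each aliquot three times in sterile water before use. Ethanol storage may act like ethanol cleanup, so first compare heated and unheated portions in glucose. Strips would only make sense if you dropped the germination study.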